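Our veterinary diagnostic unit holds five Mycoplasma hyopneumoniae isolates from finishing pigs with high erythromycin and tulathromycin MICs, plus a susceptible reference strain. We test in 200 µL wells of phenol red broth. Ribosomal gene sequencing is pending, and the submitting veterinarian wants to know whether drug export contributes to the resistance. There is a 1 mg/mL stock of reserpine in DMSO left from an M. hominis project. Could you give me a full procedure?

Your MICs arise because growing cells acidify the broth and turn it yellow. A well that grows too slowly is scored as inhibited, whatever slowed it. This matters because the 20 µg/mL reserpine used for M. hominis inhibits M. hyopneumoniae on its own and can create false evidence of efflux. Plan on 5 µg/mL, and do not assume that 10 is safe.

1. Inoculate antibiotic-free broth at about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine. Match the DMSO throughout.
2. Watch for the control to turn, at around 48 hours. Select the highest dose that turns with it. A late change is a failure, and if 5 fails, work downward.
3. For the reference and representative resistant isolates, count colonies on drug-free agar every 24 hours for 96 hours. Treated and untreated curves should coincide.
4. Prepare macrolide dilutions with and without reserpine. For 5 µg/mL, dilute your stock 1:100 in medium and use 100 µL in each 200 µL well, giving 0.5% DMSO. Include reserpine-only and solvent-only controls for each isolate. If rushed, run these plates alongside steps 1 to 3.
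5. Calculate MIC without reserpine divided by MIC with reserpine, and repeat. Values consistently at or above four suggest efflux.
6. Compare with the 23S rRNA domain V results. Isolates lacking a target mutation may fall by tens to hundreds of times, nearly to susceptibility. Those combining efflux with a change at position 2058 (E. coli numbering) may move only two- to fourfold and stay highly resistant. A target mutant that does not move is a useful check against nonspecific inhibition.

Support for this dose comes from a single laboratory lineage, so the growth checks are essential for your field isolates. Tell the veterinarian that a shift identifies no particular pump, and that incomplete blockade could hide efflux.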